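Seeing gently isolated leaf hairs stay pale after five minutes in Toluidine Blue, a hasty reader would say that they lack pectin. They color within an hour, so their intact cells probably just let dye in slowly.

Gaps in collagen IV staining of rat brain vessels invite a similar mistake. They often fall where astrocytes wrap most densely, possibly excluding the antibody. Both results may reflect obstructed movement rather than composition.

**Exercise**

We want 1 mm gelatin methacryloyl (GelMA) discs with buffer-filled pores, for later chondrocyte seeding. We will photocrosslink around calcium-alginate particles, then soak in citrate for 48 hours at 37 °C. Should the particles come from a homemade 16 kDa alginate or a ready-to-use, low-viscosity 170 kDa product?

**Solution**

Success requires passage through a dense surrounding layer, where large molecules tend to be delayed most. GelMA matches the wrapping, though here the molecule must escape. Long chains probably remain, so cells would meet alginate in supposedly empty pores.

Take the homemade material. Waiting an hour rescues the leaf stain, but 170 kDa alginate can remain through two days of citrate despite losing its crosslinks. At about 16 kDa it can clear in that time. Make it by stirring 20 mg/mL alginate at 80 °C for three days, followed by dialysis at 3.5 kDa and freeze-drying. Because outcomes vary among labs, test fluorescein-labeled pilots of both, and look for loss of signal at the center before seeding.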